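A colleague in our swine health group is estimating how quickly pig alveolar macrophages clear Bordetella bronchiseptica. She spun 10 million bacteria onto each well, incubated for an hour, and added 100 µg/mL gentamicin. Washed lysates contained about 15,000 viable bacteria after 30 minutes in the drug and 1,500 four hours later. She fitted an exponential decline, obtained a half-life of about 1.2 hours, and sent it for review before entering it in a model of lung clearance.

The half-life should stay out of the model until the first count is validated. Thirty minutes at this concentration may leave many adherent bacteria alive, and the true internal population could be only about 1,000. The apparent clearance could therefore be gentamicin slowly finishing its work outside the cells.

She should treat full inocula in macrophage-free medium with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C, then wash and plate them entirely. The lowest dose that dependably leaves no survivors should precede her baseline sample. About 1 mg/mL is plausible, though it is unverified for her isolate. That dose should be removed after the half hour, because it might reach internal bacteria.

She should also skip centrifugation. It hastens cytotoxic injury, and drug leaking into dying macrophages would mimic clearance too. Lactate dehydrogenase release should match uninfected wells at each harvest, or the infection needs to be lighter or briefer. She can refit once input multiplied by the cell-free surviving fraction falls far below every count.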